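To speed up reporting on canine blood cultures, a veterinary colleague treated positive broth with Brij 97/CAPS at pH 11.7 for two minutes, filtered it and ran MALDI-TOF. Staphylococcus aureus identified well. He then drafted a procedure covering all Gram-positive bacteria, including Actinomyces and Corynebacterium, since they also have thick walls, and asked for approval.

Approval should wait, because wall type does not reliably predict buffer tolerance. Thick-walled Cutibacterium acnes can fail with this treatment, as Neisseria meningitidis often does, reportedly because lysed cells are lost during filtering. Findings vary among laboratories, so he must check his own targets.

He should seed each species into bottles containing canine blood, run Escherichia coli as a positive control, and compare direct results with colony identifications. Any species that identifies from colonies but repeatedly fails directly should be reported from subcultures of untreated broth until another preparation is validated.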